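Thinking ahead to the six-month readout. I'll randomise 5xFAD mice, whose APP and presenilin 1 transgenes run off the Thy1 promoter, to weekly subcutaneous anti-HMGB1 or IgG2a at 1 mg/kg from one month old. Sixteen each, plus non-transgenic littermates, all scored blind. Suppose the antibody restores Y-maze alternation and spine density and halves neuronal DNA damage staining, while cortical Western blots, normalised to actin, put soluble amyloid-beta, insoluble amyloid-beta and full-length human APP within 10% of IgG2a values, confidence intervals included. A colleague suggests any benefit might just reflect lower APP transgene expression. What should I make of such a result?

Your colleague's idea is reasonable in principle, because disease in these mice depends on Thy1-driven overexpression, and turning that down could mimic a therapy. But it predicts less full-length human APP and, downstream, less amyloid-beta. You would have measured both, with confidence intervals excluding a fall of more than 10%. A reduction that small is an implausible explanation for restored alternation and spines and halved DNA damage staining. Reduced presenilin transgene activity should likewise show up in the amyloid.

Could expression have dipped earlier and then recovered? Insoluble amyloid accumulates over months, so a substantial, sustained dip should leave a smaller deposit at six months. Your unchanged insoluble fraction argues against that. Better survival of APP-rich neurons could also mask lower expression per cell, but neuronal loss at this age is limited, so it is unlikely to conceal much. Both arguments just need blots within their linear range.

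I would read the result as a real protective effect of anti-HMGB1 that is not explained by lower APP transgene expression or reduced bulk cortical amyloid. The likeliest interpretation is that the antibody acts downstream of, or in parallel with, amyloid accumulation, limiting the injury it causes. The data would not establish whether it acts on neurons, glia or peripheral inflammation, and dosing from one month demonstrates prevention rather than reversal. Show your colleague the APP and amyloid ratios with their intervals, since those answer the objection directly.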